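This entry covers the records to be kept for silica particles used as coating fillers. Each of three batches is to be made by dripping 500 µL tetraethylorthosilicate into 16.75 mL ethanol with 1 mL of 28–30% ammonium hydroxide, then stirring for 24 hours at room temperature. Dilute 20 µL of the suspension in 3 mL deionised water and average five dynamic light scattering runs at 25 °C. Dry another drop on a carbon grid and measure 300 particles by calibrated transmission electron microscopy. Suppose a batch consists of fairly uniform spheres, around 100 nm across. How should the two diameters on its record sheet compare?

The light scattering diameter should be slightly larger than the microscopy diameter. For spheres measuring 100 nm on the grid, expect roughly 105–120 nm in water.

Light scattering gives a hydrodynamic diameter, which includes the solvent layer and the drag of the ion cloud moving with each particle. It is also weighted by intensity, which rises steeply with size, so the larger spheres count disproportionately. Microscopy gives a number average of dry particles, and this somewhat porous silica can shrink a little on drying and under the beam. These effects all push the same way, but the gap stays modest for a uniform batch.

Ethanol carried over from the reaction could raise the viscosity and inflate the apparent size. However, the 150-fold dilution leaves only about 0.6% by volume, worth roughly 2% in diameter, so the settings for water are adequate.

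Record the Z-average with its polydispersity index and the microscopy mean with its standard deviation, and treat a gap of this size as normal agreement.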